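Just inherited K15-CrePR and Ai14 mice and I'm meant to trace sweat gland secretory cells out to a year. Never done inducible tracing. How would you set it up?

I'd induce the mice as pups and let them age. The K15 promoter appears to broaden as glands mature, so early induction favors secretory (luminal) cells, while even a short adult pulse also marks long-lived myoepithelial cells. This may not hold in every colony, especially with sensitive Ai14, so pilot it first.

Cross hemizygous K15-CrePR to homozygous Ai14 and use Cre-positive offspring of both sexes. CrePR responds to RU486 (mifepristone), so tamoxifen won't work.

Treat the hind paws daily from postnatal day 5 through 9, piloting a pup dose and a tenfold lower one. Include separate vehicle litters and an adult comparison group, with three mice each. Adults get about 20 µl of 1% RU486 in ethanol per hind paw daily for five days, dried under brief anesthesia. RU486 terminates pregnancy, so keep it away from pregnant females and handle it carefully.

Harvest pups at day 22 and adults a few days after dosing. Fix pads in 4% PFA for two to four hours, sink in 30% sucrose and cryosection. Tomato is visible directly. Stain for K8 to identify secretory cells and SMA for myoepithelium. Proceed if confocal stacks from the pups show almost no red myoepithelium and secretory labeling well above vehicle. Otherwise lower the dose, score the layers separately or validate K8-CreER.

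For the main study, harvest five pup-induced mice each at day 22 and three, six and twelve months, with a few spares. Keep vehicle controls to twelve months, because leak accumulates. Score the labeled percentage of K8 cells per mouse. A steady value fits long-lived or self-renewing cells, which EdU helps distinguish, while a decline suggests replacement from unlabeled cells. Use the low dose if you want individual clone sizes.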